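How far does the word "specific" travel? Mouse geneticists use a line called GFAP-CreER to delete genes in glia, the nervous system's support cells. It also acts in a few cells lining skin blood vessels, which surveys of the expected cell types overlook. With certain gene combinations, those cells give rise to cancers.

Another line, G42, labels rapidly firing neurons in the neocortex. In the piriform cortex, which handles smell, it labels cells that fire much more slowly, so expectations carried over from one region mislead in the other. Each tool's reputation reflects where people first looked.

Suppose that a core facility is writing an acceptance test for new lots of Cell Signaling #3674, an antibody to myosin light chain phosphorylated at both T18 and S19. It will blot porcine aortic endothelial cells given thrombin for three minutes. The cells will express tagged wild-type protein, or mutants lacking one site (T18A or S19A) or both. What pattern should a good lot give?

The antibody's reputation holds in native lysates, but mutants, like skin or piriform cortex, offer it new targets. Analogy cannot say which it will accept. The known answer is that on blots it detects S19A phosphorylated at T18 alone, probably because binding depends mainly on that phosphate. A facility demanding three blank mutant lanes would reject good antibody.

The test should require a band for wild type and none for T18A or the double mutant, and list an S19A band as expected but not required, since lots may differ. Confirm that the S19A signal runs at the one-phosphate position on a Phos-tag gel, which sorts proteins by phosphate content. Write separate criteria for immunofluorescence, where the same antibody barely stains cells expressing S19A.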